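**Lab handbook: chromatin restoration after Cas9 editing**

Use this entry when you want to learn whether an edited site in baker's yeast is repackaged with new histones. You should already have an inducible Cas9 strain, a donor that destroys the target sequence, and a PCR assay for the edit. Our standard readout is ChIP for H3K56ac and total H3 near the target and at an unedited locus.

1. Prepare cultures with and without 25 mM nicotinamide, present from induction onward. Sirtuins can apparently erase H3K56ac fast enough to hide deposition, despite checkpoint signaling.
2. Harvest repeatedly as the edit appears, because the signal fades even under inhibition.
3. Plot (H3K56ac IP/input)/(H3 IP/input) relative to uninduced cells for each locus, since nicotinamide can act globally.
4. Look for a brief rise specific to the treated target, because untreated flatness cannot exclude deposition. This expectation comes from limited HO-break evidence, so pilot it with Cas9 first.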